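## A lone falciparum pLDH line does not identify the species

On the Bioline P.f/P.f/P.v rapid test, some *Plasmodium malariae* and *P. ovale* infections produce only the "falciparum-specific" pLDH line (T2). Falciparum infections usually produce the HRP2 line (T1), although they too sometimes give T2 alone. Vivax infections do not typically produce T2.

Reading T2 alone as falciparum therefore risks inflating falciparum totals, falsely suggesting hrp2/3 deletions and missing relapse prevention for ovale. Malariae can give a strong T2 line, so even a dark line does not establish falciparum.

The likely explanation is that the T2 antibody also binds malariae and ovale pLDH.

## How often malariae and ovale react

In at least one reference laboratory, most smear-positive, PCR-confirmed single-species malariae and ovale infections give T2 alone, while others give no test line. The ovale frequency is especially uncertain. Results differ between labs, so check whether this pattern occurs in yours.

The effect occurs at densities as low as about 500 parasites/µL. It is unproven at lower densities, in community screening and with other test products, but confirm the species there too before trusting a lone falciparum pLDH line.

## Handling a T2-only result

By default, treat the patient promptly to cover falciparum. Identify the species by expert microscopy or PCR for all four species, both of which are workable options. Then decide on deletion testing or ovale relapse prevention.

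For surveillance, run the check below. Meanwhile, the first thing to try is coding T2 alone as "malaria positive, species unresolved" and keeping it out of falciparum totals until confirmed. This rule's benefit is unproven, and without follow-up it would undercount falciparum where hrp2/3 deletions are common.

## Checking your own kit lots

Using records or stored blood, tabulate line patterns for about ten PCR-confirmed single-species malariae or ovale infections, chosen regardless of rapid test result. Include falciparum and uninfected controls, which must read correctly.

If any malariae or ovale sample gives T2 alone, keep coding that pattern as unresolved until each case's species is confirmed.

If none does, up to about 30% of such infections could still react. Count the pattern as falciparum only after PCR confirms that species in a series of your T2-only cases.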